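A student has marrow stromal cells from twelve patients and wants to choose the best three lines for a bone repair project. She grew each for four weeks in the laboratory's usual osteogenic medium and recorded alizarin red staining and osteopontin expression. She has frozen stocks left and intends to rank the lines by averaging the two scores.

Both scores respond to free phosphate, whose release from the usual β-glycerophosphate varies with donor, culture age and feeding.

**1. Why might her ranking mislead?**
Each line may have received a different dose.

**2. How should she repeat the experiment?**
She should substitute 3 mM sodium phosphate, pH 7.4. Laboratories report mixed results, so she should verify steady phosphate in spent medium.

**3. Which deposits deserve credit?**
She should assay acid extracts colorimetrically and favor molar calcium-to-phosphate ratios near 1.63. Much lower values suggest precipitation, which staining and infrared spectra can miss.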